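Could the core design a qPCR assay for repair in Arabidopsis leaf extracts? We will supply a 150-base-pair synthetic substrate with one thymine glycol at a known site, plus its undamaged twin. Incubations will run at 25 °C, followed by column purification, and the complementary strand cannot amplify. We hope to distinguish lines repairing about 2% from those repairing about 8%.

We can. An assay like this treats every successfully copied molecule as mended, so any damage that the enzyme tolerates adds to all readings and flattens their ratios. Thymine glycol is partly tolerated. With a primer set several bases back, we suspect your fourfold difference would look less than twofold, at around 8% and 14%.

We propose a primer whose next-to-last base is an A facing the lesion, so that it ends one nucleotide past the damage. We will pair it with non-proofreading Taq, a combination that can separate damaged from intact DNA by five to six cycles. Proofreaders manage about one, possibly because they trim the primer.

Your substrate is untested, so please send both pure templates first. We will compare ends from −1 to +2, then check whether the best primer, which we expect to be +1, resolves 2% and 8% mixtures purified from inactivated leaf extract.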